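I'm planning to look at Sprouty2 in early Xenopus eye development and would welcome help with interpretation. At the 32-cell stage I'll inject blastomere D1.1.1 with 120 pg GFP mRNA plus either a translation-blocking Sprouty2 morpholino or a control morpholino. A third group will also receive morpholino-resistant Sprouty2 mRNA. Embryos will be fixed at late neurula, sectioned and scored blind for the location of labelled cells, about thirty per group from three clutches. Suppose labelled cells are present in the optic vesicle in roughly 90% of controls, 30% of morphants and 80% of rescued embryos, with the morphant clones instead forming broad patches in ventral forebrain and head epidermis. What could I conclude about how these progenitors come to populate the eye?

The most informative detail is that the morphant clones form broad patches in ventral forebrain and head epidermis. With a single fixed stage, an optic vesicle lacking GFP could mean that the labelled cells died or divided too little to contribute. For that to explain a fall from 90% to 30%, however, you would expect small, sparse or missing clones. Yours would be substantial and located elsewhere, including epidermis, so the lineage has survived and expanded. Modestly slower division would tend to leave fewer labelled cells in the eye, and would not readily remove them altogether while producing broad patches outside it. Cell loss is therefore a poor explanation for this pattern.

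You could conclude that D1.1.1 progeny need Sprouty2 to populate the eye field efficiently, and that without it they end up in other anterior territories. The control morpholino accounts for injection and general reagent effects, and recovery to 80% with resistant mRNA is good evidence that the phenotype comes from loss of Sprouty2. With about thirty embryos per group, roughly 27, 9 and 24 positives represent differences well beyond ordinary sampling variation.

The natural interpretation is that Sprouty2 helps these progenitors reach the right position during gastrulation and neurulation, where they can then receive eye-forming signals. You can state the requirement for normal clone distribution and retinal contribution firmly, and present altered cell movement as the likely mechanism.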